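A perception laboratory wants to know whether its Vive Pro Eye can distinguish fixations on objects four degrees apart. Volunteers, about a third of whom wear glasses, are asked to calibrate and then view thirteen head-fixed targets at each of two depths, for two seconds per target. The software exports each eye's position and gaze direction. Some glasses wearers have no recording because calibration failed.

Every gaze vector is inferred from an infrared image, which requires both illumination and clear optics. Glasses can remove the illumination by folding the headset's rubber flaps over the emitters, even with the display fully visible. A missing recording therefore need not imply an untrackable person.

It follows that you should fold the flaps down at every fitting and verify that they remain down. For clear optics, warm the headset until neither set of lenses fogs when worn. Both remedies rest on informal observation, so note whether they help. If refitting fails, try the volunteer's own contact lenses.

Calibration only fits a mapping, whose error must still be measured. For unit gaze vector g and unit eye-to-target vector t, that error is θ = arccos(g · t). Skip each target's first half second, while the eye settles, and use the next second. The mean of θ gives accuracy, and its standard deviation gives precision. Examine each eye separately, and count identical consecutive samples, which can conceal lost tracking.

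Expect errors around a degree, growing peripherally and with glasses. Judge the four-degree spacing from pilot data that include glasses wearers.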